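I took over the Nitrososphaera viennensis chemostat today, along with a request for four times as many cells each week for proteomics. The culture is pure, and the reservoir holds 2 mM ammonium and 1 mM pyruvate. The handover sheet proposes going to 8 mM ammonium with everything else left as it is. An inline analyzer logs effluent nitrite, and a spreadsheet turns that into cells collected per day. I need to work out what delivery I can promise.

What else gets used faster when more ammonia is oxidized? Pyruvate does. The cells get their carbon from CO2, but pyruvate is lost whenever it mops up their peroxide. If I enrich only the ammonium, cell density could level off while nitrite goes on increasing, and the spreadsheet would report a success.

So the reservoir needs pyruvate at half the ammonium concentration or more, which makes 4 mM for the new feed. That ratio rests on limited evidence. I'll check it by counting effluent cells alongside the nitrite readings, and I'll look for bacterial contaminants on the same slides. If the counts stop following nitrite, I'll check the feed and restore its pyruvate straight away.

I also can't assume that the pump setting carries over, because richer feed may need much slower dilution. I'll measure leftover ammonium and recalibrate cells per nitrite at each rate. My promise will be counted density times weekly effluent volume times recovery fraction, and it may well come to less than fourfold.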